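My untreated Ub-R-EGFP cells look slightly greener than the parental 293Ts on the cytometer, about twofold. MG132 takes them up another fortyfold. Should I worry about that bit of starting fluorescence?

No, that is what a healthy Ub-R-EGFP line should look like. The reporter is made continuously, so a few molecules mature and fluoresce before the N-end rule pathway sends them to the proteasome. Twofold over parental cells is a low baseline, and a further fortyfold with MG132 shows that degradation is efficient and leaves you an excellent assay window.

I would use the cells as they are, with a few routine habits:

- Run parental cells, vehicle-treated reporter cells and an MG132 control each time. Around 5 to 10 µM for 4 to 8 hours is typical, but keep your current conditions since they work.
- Gate on live single cells and compare median fluorescence at fixed detector settings, with both parental and MG132 samples on scale.
- Express effects as a percentage of the window between vehicle and MG132. Fold changes become noisy when you subtract autofluorescence from such a dim baseline.
- Harvest at similar confluence and freeze some early-passage vials, since stress and prolonged culture can shift the signal.

That little bit of green is also useful, because it gives you a quick indication that the line is still expressing the reporter before you treat it.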